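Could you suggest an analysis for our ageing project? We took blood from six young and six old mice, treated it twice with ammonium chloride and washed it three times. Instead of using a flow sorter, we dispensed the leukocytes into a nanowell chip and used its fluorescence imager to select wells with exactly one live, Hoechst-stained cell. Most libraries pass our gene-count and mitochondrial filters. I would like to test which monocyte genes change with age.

Wells showing one nucleus can also hold surviving red cells, which Hoechst misses and your filters pass. Plan for globin in perhaps 40%, sometimes abundantly, though evidence is thin, so measure yours.

Average log(counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt for every well. Cut the histogram into tiers at its valleys, or keep the score continuous if there are none. Retain clear monocytes with adequate non-globin depth and include tier as a covariate, because globin consumes reads. Tabulate tiers by mouse and age, then confirm your findings in globin-free wells.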